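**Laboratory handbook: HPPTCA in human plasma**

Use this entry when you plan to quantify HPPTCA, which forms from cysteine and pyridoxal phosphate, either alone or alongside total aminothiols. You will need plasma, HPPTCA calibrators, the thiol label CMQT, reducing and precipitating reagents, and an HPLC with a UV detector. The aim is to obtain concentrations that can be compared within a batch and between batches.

Allow most of a working day. Following acid precipitation, the HPPTCA peak rises for about five hours at room temperature. Prompt injection makes samples read low against fully reacted calibrators, while promptly injected calibrators exaggerate later results. Put both through all the steps below, carrying out the first four at room temperature.

1. Mix 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine, and wait 15 minutes. This releases thiols from their disulfides.
2. Add 10 µL of 0.1 M CMQT and wait five minutes. This labels cysteine and the other aminothiols.
3. Add 10 µL of 3 M perchloric acid to bring down the protein.
4. **Let the whole mixture stand for five hours.** This is the decisive step, because it lets the HPPTCA signal reach its full size. Do not shorten it on the strength of a constant cysteine peak, which changes very little during this period.
5. Centrifuge for ten minutes at 4 °C. The spin comes after the wait because the rate of development in separated supernatant isn't established.
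6. Inject the supernatant onto C18, elute with 0.1 M trichloroacetic acid at pH 1.7 and an acetonitrile gradient, and detect at 355 nm. The tray needs no cooling, since the finished derivative is stable for at least 48 hours.

Why does HPPTCA lag behind? Its sulfur is held in a ring and is not a free thiol. Probably the acid opens that ring and the remaining CMQT captures the sulfur, though the reaction could simply be slow whether or not acid is present. The procedure is the same on either explanation, as both call for time in contact with the label.

Batches for total aminothiols alone may skip step 4. Whenever HPPTCA is requested, book the instrument for five hours after the acid addition.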